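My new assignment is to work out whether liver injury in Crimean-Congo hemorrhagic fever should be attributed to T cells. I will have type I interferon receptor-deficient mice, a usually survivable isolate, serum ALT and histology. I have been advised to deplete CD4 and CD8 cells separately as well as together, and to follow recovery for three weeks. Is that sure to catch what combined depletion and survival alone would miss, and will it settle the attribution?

Yes, the design exposes effects that would otherwise be missed. With at least one isolate, either single depletion kills most mice while double depletion kills fewer, and weight and late RNA reveal the double group's impairment. I must check our own pattern, since labs disagree.

It won't tell me why mice die. Damage from the leftover subset is only a hypothesis, and so is later viral growth.

I'll run all four groups, including isotype, pair ALT and histology with tissue virus at matched times, and replicate any survival reversal before designing a test of its cause.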